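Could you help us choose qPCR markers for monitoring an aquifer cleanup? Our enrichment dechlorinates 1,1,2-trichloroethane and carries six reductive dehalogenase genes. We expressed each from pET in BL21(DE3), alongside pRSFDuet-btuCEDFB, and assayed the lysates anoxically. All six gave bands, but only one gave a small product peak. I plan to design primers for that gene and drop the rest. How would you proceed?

Retest all six under a trc promoter in DH5α before dropping any. Your present system can give too little activity to reveal real substrates, so your markers could miss important genes. DH5α can do much better even on native B12 uptake. Keep your high-copy helper, which can about double cobalt loading and activity despite the absence of T7 polymerase. The host advantage is not established across enzymes, so first check a known dehalogenase in both strains with identical plasmids. Then design primers for every active candidate, treating remaining negatives as unresolved.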